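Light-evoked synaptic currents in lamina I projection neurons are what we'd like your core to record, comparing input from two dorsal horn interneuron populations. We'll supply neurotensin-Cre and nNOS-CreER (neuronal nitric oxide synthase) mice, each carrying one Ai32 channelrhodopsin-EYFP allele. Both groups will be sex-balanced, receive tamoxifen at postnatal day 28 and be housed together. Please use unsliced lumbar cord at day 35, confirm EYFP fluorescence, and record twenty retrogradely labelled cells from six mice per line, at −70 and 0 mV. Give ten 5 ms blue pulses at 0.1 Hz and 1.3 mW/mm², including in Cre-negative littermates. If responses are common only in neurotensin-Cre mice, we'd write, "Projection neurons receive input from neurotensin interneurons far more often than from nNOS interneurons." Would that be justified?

The sentence requires that a missing response reflect missing input, which means light must recruit both interneuron populations comparably.

Several alternatives are already covered. Cre-negative littermates control for light artifacts and Cre-independent expression, while sex, housing and tamoxifen exposure are matched. Recording at −70 and 0 mV reveals both excitatory and inhibitory currents, so inhibitory nNOS input should not be overlooked. Twenty cells from six mice per line can resolve a large difference, and the word "input" does not claim a monosynaptic connection.

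One Ai32 allele in each line appears to match channelrhodopsin expression too. However, it matches only the gene dose and promoter. Neurotensin-Cre acts without tamoxifen, so its cells can accumulate channelrhodopsin for weeks, from whenever the driver first turns on. In nNOS-CreER mice, expression essentially begins after day 28. That leaves at most seven days for recombination, protein synthesis and delivery to membranes and axons, and only some nNOS cells may recombine.

This difference might not matter with saturating light, but 1.3 mW/mm² is modest for channelrhodopsin, and scattering in unsliced cord lowers it further. A 5 ms pulse could fire well-loaded neurotensin cells while leaving recently induced nNOS cells below threshold. Visible EYFP shows that protein is present, without showing that cells spike, and Cre-negative controls cannot detect this failure. The predicted result could therefore appear even if both populations were equally connected.

The early start also affects which cells are stimulated. Constitutive Cre permanently labels any cell that expressed neurotensin during development, potentially enlarging that population, while incomplete induction shrinks the nNOS one. Both biases favor the proposed conclusion.

As designed, the sentence would not be justified, and two precautions are needed before the comparison. First, allow about four weeks after tamoxifen, recording both lines at the same age with a light setting shown by cell-attached recordings to fire EYFP-positive interneurons reliably in each. Second, check in sections that EYFP covers most of each intended population and is largely confined to it. If both checks pass and the difference persists, the claim would be supported.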